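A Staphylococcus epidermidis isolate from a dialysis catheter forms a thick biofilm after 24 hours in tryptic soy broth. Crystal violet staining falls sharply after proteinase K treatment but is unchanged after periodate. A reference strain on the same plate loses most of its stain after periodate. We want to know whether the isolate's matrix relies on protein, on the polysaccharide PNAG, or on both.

Start from what is measured. Stain reports attached biomass, so percentage removal is 100 × (1 − treated/control), using blank-corrected absorbances and matched buffers.

Removal requires both that a component bears load and that the reagent breaks it. The protease result thus shows that protein bears load. It leaves PNAG open, because a network needing two components fails when either is cut.

Lack of removal means either that the target is dispensable or that it still holds. Periodate opens sugar rings, but severing the backbone takes further hydrolysis, so oxidized PNAG may plausibly still hold. The reference proves only that its own matrix gives way.

It follows that we need a reagent that cuts PNAG itself. Apply dispersin B to washed wells at 20 µg/ml for 30 minutes at 30°C. Removal beyond replicate variation makes this matrix mixed. No removal, with active enzyme and a negative anti-PNAG blot, makes it protein-dependent and PNAG-independent.

This argument predicts no frequency, and some labs encounter no periodate resistance. Check locally by comparing both reagents on blot-positive biofilms.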